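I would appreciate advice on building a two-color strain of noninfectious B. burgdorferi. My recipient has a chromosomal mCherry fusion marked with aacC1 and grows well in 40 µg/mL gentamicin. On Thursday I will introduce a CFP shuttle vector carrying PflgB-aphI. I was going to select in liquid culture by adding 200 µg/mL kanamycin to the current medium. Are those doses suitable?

Yes, use the doses you propose. This pair of markers causes trouble when PflgB-aphI is already in the recipient and gentamicin has to pick out the new transformants. That cassette can give roughly fourfold protection against gentamicin, so those selections need at least 80 µg/mL, checked against the parent in advance.

Your recipient starts with aacC1, and the protection runs only one way. Because aacC1 does not appreciably increase kanamycin tolerance, cells that miss the CFP vector should still be stopped by the standard kanamycin dose. Gentamicin is only maintaining a marker that all your cells already have, so raising it would gain you nothing.

On Thursday, electroporate one aliquot with the vector and another without DNA. After recovery, put both into 200 µg/mL kanamycin and 40 µg/mL gentamicin at matching densities. Incubate them together for the full selection, watching for motile cells and yellowing medium. If only the DNA-treated cells grow, isolate clones and confirm the CFP construct by PCR as you normally would.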